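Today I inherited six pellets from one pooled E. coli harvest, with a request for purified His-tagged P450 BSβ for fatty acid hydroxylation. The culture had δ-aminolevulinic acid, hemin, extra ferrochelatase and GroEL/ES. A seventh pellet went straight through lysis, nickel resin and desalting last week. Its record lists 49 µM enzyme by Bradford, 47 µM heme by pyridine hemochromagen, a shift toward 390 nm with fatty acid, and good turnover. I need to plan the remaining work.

The natural first move is to repeat last week's procedure at a larger scale. Is there any reason not to?

Strongly overexpressed CYP152s can come out about half empty of heme, even from supplemented cultures. When that happens, incubating the clarified lysate with hemin for 16 hours is worth the delay, because soluble apoprotein can still take up its cofactor. But that requires vacant sites. Here, 47 divided by 49 gives about 96% occupancy. The heme assay would also count nonspecifically bound hemin, but the substrate response and turnover support proper binding. My pellets come from the same harvest, so I have essentially nothing left to fill.

I will purify directly. I'll lyse in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole at pH 8.0, spin, and load the Ni-NTA. After washing with 50 mM imidazole and eluting with 250 mM, I'll desalt into the same phosphate and salt at pH 7.5. Then I'll record heme, protein and activity for the pool and hand it over.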